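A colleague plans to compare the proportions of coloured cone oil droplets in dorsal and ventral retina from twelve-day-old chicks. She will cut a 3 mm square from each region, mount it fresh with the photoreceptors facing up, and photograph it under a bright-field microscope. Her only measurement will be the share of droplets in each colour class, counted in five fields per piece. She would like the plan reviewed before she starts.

The squares are suitable for this job. The shape of a piece of chick retina becomes a concern when someone needs it to respond to light. Corners tend to start waves of spreading depression, which can suppress responses across a small piece within a couple of minutes. For recordings, the default is therefore a rounded, fold-free piece, moved gently and trimmed of forceps damage.

Here the only measurement is the share of droplets of each colour. A wave cannot change which droplets are present, so even one that crossed the entire mount would leave those proportions intact. Rounding would add cutting without protecting anything she measures.

She should take the squares from consistent positions in each eye and lay them flat enough for the droplets to be seen clearly. She should choose the five fields by a fixed rule, keep illumination and colour criteria constant, and divide each colour's count by the total for that piece. Dorsal and ventral values can then be compared within each bird. The plan can go ahead as written.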